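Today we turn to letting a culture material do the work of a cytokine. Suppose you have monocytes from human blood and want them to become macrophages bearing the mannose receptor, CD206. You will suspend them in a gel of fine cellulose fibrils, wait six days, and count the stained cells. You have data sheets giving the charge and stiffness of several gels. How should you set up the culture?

Use phosphorylated fibrils at about 0.5%, and dilute them as little as you can. That means one volume of 10× PBS per 19 of gel, followed by one volume of concentrated cells per 20 of salted gel. Choosing by charge and stiffness fails because the chemical group itself matters, for reasons still unknown. Think of roughly four-fifths positive with phosphate, two-fifths with the usual commercial carboxylate, and a quarter with sulfate. Those expectations rest on few donors, so test each new supply against unstimulated and M-CSF/IL-4 controls.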